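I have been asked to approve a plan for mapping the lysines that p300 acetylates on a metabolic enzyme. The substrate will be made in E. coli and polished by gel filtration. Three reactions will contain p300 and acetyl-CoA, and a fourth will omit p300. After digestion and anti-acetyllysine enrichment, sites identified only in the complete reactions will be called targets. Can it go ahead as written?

The argument rests on not seeing something in one sample. Near a detection limit, a trace is picked up in some runs and missed in others. If I look three times with treatment and once without, chance alone will make some traces seem specific to treatment.

The traces here would be acetyl groups that owe nothing to p300. E. coli acetylates proteins, and acetyl-CoA can react with lysines unaided. Any that the lone control missed would lengthen our target list falsely.

I know this problem from kinase mapping, where bacterially expressed substrate can give phosphosites with ATP alone, sporadically and for reasons not established. There, a site counts only if it rises reproducibly above replicated, identically processed controls. Experience varies between labs, and I can't assume the same behaviour for acetylation, so we need to check our batch.

I will ask for at least three substrate-plus-acetyl-CoA controls, digested, enriched and measured like the complete reactions, and injected first. Even three will all miss a site that is detected a third of the time in about 30% of cases. So we will also extract peak areas in every run, normalise to a spiked acetylated standard, and accept only increases that clearly exceed replicate scatter.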